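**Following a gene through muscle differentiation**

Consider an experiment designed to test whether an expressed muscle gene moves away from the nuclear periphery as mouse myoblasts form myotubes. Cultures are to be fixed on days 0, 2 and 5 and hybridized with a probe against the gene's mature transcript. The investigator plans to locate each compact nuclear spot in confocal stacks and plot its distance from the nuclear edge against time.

Such a plot follows the gene only if the RNA stays beside it, and compactness is no proof of that. About three quarters of single H19 spots in fetal pig muscle lie away from both loci, in all likelihood through accumulation of released RNA elsewhere. A mouse transcript may or may not do the same.

Begin with sequential RNA–DNA FISH on 50–100 nuclei per stage, including an RNase-treated control and a reference transcript known to stay at its locus. Measure three-dimensional distances from spot centres to the nearest allele centres, taking 1 µm as a practical limit for adjacency.

The next step depends on the outcome. Spots that survive RNase cannot be accepted as the transcript, and the probe or hybridization needs revising. If spots are RNase-sensitive but often distant, abandon that tag, since the nearest allele need not be their source. Test an intron-only probe or a closely linked transcript, and meanwhile report RNA positions alone. If spots are RNase-sensitive and adjoin alleles about as often as the reference, plot the positions of the tagged DNA signals.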